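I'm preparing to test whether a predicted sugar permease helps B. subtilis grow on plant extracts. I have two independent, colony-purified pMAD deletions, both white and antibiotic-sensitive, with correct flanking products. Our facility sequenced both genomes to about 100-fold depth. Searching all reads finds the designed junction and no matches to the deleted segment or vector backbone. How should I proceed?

Go ahead with the growth experiment. Extra verification matters when a pMAD deletion rests only on its junction and the loss of vector markers. A clone can acquire a copy of the target elsewhere during construction, and those checks would miss it, so one normally runs a PCR with both primers inside the deleted sequence.

Your sequencing has already answered that question. At 100-fold depth, a copy anywhere in the genome would have contributed many reads, and you found none. Internal PCR is unnecessary, and the reads also confirm the junction and plasmid loss.

Streak both mutants from the sequenced stocks, alongside their parent. Grow precultures under identical conditions, wash them and inoculate minimal medium containing the extract at matched starting densities. Include glucose cultures to reveal any general growth defect, and uninoculated wells to correct for the color of the extract. Repeat on separate days and compare growth rates and final yields. If both mutants resemble the parent, you can conclude that the permease is not required under those conditions.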